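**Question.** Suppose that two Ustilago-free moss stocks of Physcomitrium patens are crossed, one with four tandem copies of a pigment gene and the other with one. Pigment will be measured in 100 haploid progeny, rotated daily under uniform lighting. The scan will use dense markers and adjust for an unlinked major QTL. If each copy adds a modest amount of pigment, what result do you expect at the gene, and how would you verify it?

**Model answer.** Uneven illumination could obscure a pigment difference, but uniform lighting and rotation deal with that.

The prediction depends on whether a repeated segment keeps its length during transmission. Arrays can be resized while nearby markers remain parental, so a scan sees only whatever dosage difference still separates the haplotypes.

Faithful inheritance would give a three-copy contrast. If the moss classes instead averaged two copies and one, a third of the effect would remain, requiring about nine times as many progeny. A real pigment gene could then yield no peak. This array's stability is unknown, so a peak cannot be promised.

I would determine copy number by quantitative PCR in tissue from every plant scored, and plot it by haplotype to reveal any change. I would then test pigment against those counts within each major-QTL genotype. A dosage effect should appear as a positive slope, which I would report with its confidence interval for each background.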